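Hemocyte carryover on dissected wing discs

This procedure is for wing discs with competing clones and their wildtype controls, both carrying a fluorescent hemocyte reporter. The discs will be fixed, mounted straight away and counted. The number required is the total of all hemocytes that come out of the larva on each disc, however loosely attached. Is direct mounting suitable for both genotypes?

A surface count consists of the cells that came out with the disc, minus those lost in handling. On fixed wing discs, a few gentle washes remove most wildtype hemocytes and leave more on competing discs. That effect differs between labs, so anyone comparing retention should check it with their own wash series. Here, loose cells belong in the total. Any cell washed off is a counting error, whatever held it there, so direct mounting is right.

1. Dissect both genotypes gently and in the same way, because rough handling can dislodge cells you need to count.
2. Fix them together for the same time, so that processing is comparable.
3. Transfer them to mounting medium with as few liquid changes as possible, since each change risks losing cells.
4. Image the reporter through the full depth of the disc, to include both faces and the folds without adding staining washes.
5. Record every disc's count, because unwashed numbers vary widely and that spread belongs in the result.
6. Report the values as total attached hemocytes with minimal washing.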